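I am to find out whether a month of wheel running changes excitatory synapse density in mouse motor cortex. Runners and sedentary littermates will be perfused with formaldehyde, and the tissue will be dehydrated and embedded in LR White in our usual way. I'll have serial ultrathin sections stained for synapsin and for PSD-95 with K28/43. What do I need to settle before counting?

This is formaldehyde-fixed mouse cortex in LR White, a preparation in which K28/43 labels synapses well. I would be testing other clones if the cortex came from human autopsies, where its specific signal disappears, or if these blocks were treated with osmium, which brings dense nonspecific labeling. Neither applies, and both groups follow our standard processing. I'll score puncta that sit against synapsin and typically persist into a neighboring section, discounting nuclei and lipofuscin. I'm keeping K28/43 and running the comparison as planned.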